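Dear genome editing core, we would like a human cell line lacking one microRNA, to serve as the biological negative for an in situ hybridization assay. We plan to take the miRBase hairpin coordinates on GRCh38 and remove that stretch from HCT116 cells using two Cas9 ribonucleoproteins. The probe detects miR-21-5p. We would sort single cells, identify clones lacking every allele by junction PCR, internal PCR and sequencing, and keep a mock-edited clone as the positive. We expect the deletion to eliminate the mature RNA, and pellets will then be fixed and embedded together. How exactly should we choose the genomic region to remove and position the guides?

Could another locus keep supplying the mature RNA? That happens with duplicated microRNAs, but human miR-21-5p comes from one gene, MIR21, on chromosome 17. Would a relative bind the probe? miR-590-5p shares the seed, but differs enough elsewhere that a stringent full-length probe should distinguish it.

Is the annotated hairpin enough to remove? It contains both mature arms, so an allele lacking it cannot make miR-21-5p. The remaining primary transcript would also lack the probe's target. An inverted or reinserted fragment could preserve that sequence, but your internal PCR and sequencing address this.

What else would separate the knockout from the mock clone? MIR21 sits at the downstream end of VMP1, so the edit could affect some VMP1 transcripts. Clones may also grow differently. Those issues would matter for a functional study. They hardly matter for a staining negative, and a compact deletion spares the coding sequence. Processing the pellets together limits fixation differences. HCT116 expresses miR-21 well, so the mock should be a good positive. Could old RNA linger? Expansion from a single cell should dilute it far below detection.

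I see no reason to change your plan, and I am confident that complete deletion will eliminate the mature RNA. Take the GRCh38 coordinates for hsa-mir-21, a 72-nucleotide hairpin on the plus strand, and retrieve about 200 bases on either side. Choose one specific, well-scoring guide in each flank, cutting roughly 20 to 75 bases outside the hairpin. Position them by the cut site, three bases from the PAM. Either strand is acceptable. This removes about 110 to 220 bases, including both arms and the Drosha cleavage sites. Place the junction primers at least 100 bases beyond the cuts, with an internal primer inside the hairpin, and proceed with cloning and embedding as described.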